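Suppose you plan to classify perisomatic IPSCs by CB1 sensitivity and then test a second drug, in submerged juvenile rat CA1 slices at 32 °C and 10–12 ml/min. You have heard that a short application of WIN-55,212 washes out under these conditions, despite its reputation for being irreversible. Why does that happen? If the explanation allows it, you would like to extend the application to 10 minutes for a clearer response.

The reason is not known. A short pulse may leave little drug in the tissue, but that has not been demonstrated, so the design has to follow from how the current behaves.

Let B be the mean baseline IPSC, D the mean during the dip, and R the mean after washing, all including failures. Classification requires 1 − D/B to exceed the variation among baseline windows as long as the dip. With 1 µM WIN for 2 minutes, sensitive inputs give about 0.4, so no plateau is needed.

If T is the mean in the second drug, its inhibition is 1 − T/R. This is a fair measure only once R has settled back at B, since continuing recovery would otherwise mix with the drug's effect. After the 2-minute pulse, that takes roughly 5 minutes of plain washout. Giving WIN last would avoid the wait but leave the input unidentified throughout the test.

Recovery after a 10-minute application is not established. Keep to 2 minutes, wash without antagonist, discard inputs that fail to return to B, and then apply the second drug.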